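A hasty reader, seeing a mutant of the energy sensor AMPK ignore a drug, might decide that the replaced cysteine was needed for sensing it. Yet in enzyme made by bacteria, that replacement also removes a self-added phosphate that steadies the drug pocket, possibly because oxidation of the cysteine drives the phosphorylation. Restore the phosphate and the response returns.

One deliberate edit can bring a second, unplanned loss, and the experimenter who knows only of the edit gives it all the blame.

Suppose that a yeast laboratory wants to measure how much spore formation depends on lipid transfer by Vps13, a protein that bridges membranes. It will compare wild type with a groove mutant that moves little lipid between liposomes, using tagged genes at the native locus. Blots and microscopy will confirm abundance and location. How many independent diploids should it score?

The groove substitutions correspond to the cysteine replacement, and the unplanned loss could be the ability to hold two membranes together. If so, missing spores would all be charged to transfer, and extra diploids would only sharpen an inflated estimate.

Some published transfer-deficient mutants of the related protein ATG2A reportedly tether poorly too. That evidence is thin, and for Vps13 it is only grounds for suspicion. Still, normal abundance and location cannot show that a protein catches its second membrane.

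Unlike a phosphate, tethering cannot simply be added back, so measure it before settling the sample size. Compare how well the purified proteins capture fluorescent liposomes onto membrane-coated beads, across several concentrations and with a no-protein control. Unless the mutant matches wild type, report that failed sporulation leaves transfer and tethering unresolved.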